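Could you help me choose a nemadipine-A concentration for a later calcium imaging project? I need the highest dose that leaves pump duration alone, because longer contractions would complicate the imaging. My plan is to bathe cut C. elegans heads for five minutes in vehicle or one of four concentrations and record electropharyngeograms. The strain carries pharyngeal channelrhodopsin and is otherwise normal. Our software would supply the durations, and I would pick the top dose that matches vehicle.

Your choice rests on a negative result, so the main job is to make sure the measurement covers the whole pump. Standard scoring stops at R, when the corpus repolarizes. It can show nothing in heads given a brief, low dose, although nemadipine-A lengthens filmed contractions by roughly a third in paced, intact wild type. There is limited evidence that continuing to the terminal bulb's later r spike reveals the effect. Results are mixed across labs, so test this in your own dose series.

1. Pace at 1 Hz with 10 ms blue pulses, and drop the first five pumps. Faster pacing reduces the drug's effect and could make a dose look neutral.

2. Match the exposure to the full length of your intended imaging session. Add a stronger, longer treatment to see whether the assay can detect lengthening.

3. Have someone code the files, then mark E, R and r manually on the same pumps. This step matters most.

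4. Enter an indistinct r as missing, without putting R in its place. Tabulate the scorable fraction at every dose.

5. Calculate each animal's mean E-to-R and R-to-r, and compare changes against vehicle with two-sided tests. Wherever R-to-r changes, report E-to-r too. Where it is steady, E-to-R will serve.

6. Decide how much lengthening the imaging can tolerate, and compare the confidence intervals with that margin. A nonsignificant difference alone does not qualify a dose.

7. If r is often unreadable or the estimates are noisy, immobilize intact worms on 10% agarose with polystyrene beads. Film the grinder at 20 frames per second and average many contractions on a kymograph. Drug access is poorer in intact worms, so their doses will not transfer directly to cut heads.

Reject any concentration that lengthens either E-to-R or E-to-r beyond your margin, and take forward the highest one whose confidence intervals stay within it for both.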